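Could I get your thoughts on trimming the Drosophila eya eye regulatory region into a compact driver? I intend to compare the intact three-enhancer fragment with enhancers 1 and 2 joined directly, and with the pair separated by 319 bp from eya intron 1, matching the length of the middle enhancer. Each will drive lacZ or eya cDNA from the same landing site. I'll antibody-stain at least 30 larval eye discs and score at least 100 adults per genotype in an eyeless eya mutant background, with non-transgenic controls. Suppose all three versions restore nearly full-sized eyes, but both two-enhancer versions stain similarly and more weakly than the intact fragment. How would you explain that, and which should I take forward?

The obvious reading is that the middle enhancer boosts expression through its sequence, since restoring its length alone does not restore staining. Enhancers 1 and 2 still supply enough Eya for nearly complete rescue, because eye size can plateau below maximal expression.

A spacer from eya's own intron could carry enhancer activity, which would matter if that version outperformed the direct fusion. However, the two stain and rescue alike, and the direct fusion works without any intronic DNA, so the spacer cannot explain its success.

The straightforward reading therefore holds. Take the directly joined pair forward as your compact driver, keeping the intact fragment for uses that need stronger expression.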